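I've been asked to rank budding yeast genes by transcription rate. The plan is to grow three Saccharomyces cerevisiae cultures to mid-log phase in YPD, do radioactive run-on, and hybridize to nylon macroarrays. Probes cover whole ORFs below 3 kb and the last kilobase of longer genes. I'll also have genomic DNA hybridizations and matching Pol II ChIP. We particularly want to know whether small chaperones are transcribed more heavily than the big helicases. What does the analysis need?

Dividing by genomic DNA and sorting would shortchange the helicases relative to their polymerase occupancy. On these arrays, run-on signal falls with ORF length more steeply than Pol II ChIP does, even after that division. Removing the jump at 3 kb leaves the slope in place, so I need to subtract the difference between the assays' length curves.

I'll normalize run-on to genomic DNA from the same filters, average the cultures, and convert both assays to log2 and then z-scores. Keeping whole-ORF and terminal probes apart, I'll fit each assay against length by lowess, starting at a 20% span. For each gene:

corrected z = run-on z − (run-on curve − ChIP curve).

Then I'll multiply by the original log2 run-on standard deviation, add back the mean, and undo the log.

If long genes carry a larger share of arrested polymerases, this will overestimate the helicases. Agreement with ChIP afterward can't tell me, because I've built it in. I'll rank on the corrected values and use those for the chaperone and helicase comparison.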